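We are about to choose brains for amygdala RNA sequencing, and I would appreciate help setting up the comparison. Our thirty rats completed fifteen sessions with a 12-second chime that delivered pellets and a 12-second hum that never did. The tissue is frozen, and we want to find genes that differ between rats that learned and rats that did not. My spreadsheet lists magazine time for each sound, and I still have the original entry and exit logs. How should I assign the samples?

Go back to the logs first, because your gene list will depend on those labels. Rats with the same training can express learning by waiting, by making many short visits or by getting there early. The best indicator also moves with experience and cohort. Sorting on time could leave you sequencing two sets of learners with different habits.

1. For every trial, compute entry count, percentage of the sound spent inside, and 12 seconds minus the delay to first entry. Enter zeros when there was no activity. Decide now how to score latency when a rat starts inside.
2. Make a three-column table for each rat, containing trials from both sounds and all days. If learning emerged late, consider restricting everyone to the same later sessions.
3. Subtract each column's mean and divide by its standard deviation. Keep sounds and days pooled, or you will remove the contrast you need.
4. Fit a separate principal component analysis to each table, leaving out sound labels. Calculate PC1 = a × z(entries) + b × z(time) + c × z(reversed latency), where a, b and c are that rat's first-component loadings. Flip the sign if stronger approach scores lower.
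5. Average by sound and session, and plot PC1 beside all three raw measures. Inspect the loadings too. Expect PC1 to carry somewhat over half the variance, and check that it follows the rat's clearest measure, since it can pick up day-to-day drift.
6. Assign a brain to the nonlearner group only if no measure shows discrimination. Publish all four measures with the assignments.

Avoid ranking rats finely by PC1, because their weights differ. The procedure comes from a single laboratory and has no established false-positive rate, so review borderline animals' curves before committing tissue. If few nonlearners remain, reconsider the comparison before paying for sequencing.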